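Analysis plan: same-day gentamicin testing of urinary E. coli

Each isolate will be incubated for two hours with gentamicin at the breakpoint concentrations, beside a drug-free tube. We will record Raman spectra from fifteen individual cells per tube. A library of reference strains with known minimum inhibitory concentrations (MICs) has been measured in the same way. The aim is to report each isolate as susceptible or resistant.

Near the MIC, some susceptible cells gain nucleic-acid signal and lose protein signal, others do the reverse, and others remain unchanged. Averaging cancels these responses, and no linear boundary separates both from the centre. We will therefore subtract the same-strain, same-day control mean from every normalised spectrum. A radial-kernel support vector machine, trained on differences from untreated versus inhibited susceptible cultures, will classify each cell. An affected majority at the susceptible breakpoint means susceptible, and an unaffected majority at the resistant breakpoint means resistant. Because evidence is limited, we will compare against averaging on held-out days.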